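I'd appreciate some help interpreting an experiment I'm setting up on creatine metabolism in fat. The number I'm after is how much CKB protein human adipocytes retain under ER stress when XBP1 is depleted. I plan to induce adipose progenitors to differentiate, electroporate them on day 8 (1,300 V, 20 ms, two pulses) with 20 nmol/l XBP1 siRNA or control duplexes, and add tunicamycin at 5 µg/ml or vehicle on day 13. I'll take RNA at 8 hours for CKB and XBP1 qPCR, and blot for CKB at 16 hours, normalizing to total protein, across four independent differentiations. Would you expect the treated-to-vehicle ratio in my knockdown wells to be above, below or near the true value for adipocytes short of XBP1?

I would expect it to be near the true value, provided your XBP1 qPCR confirms that the knockdown holds at day 13, as it usually does in non-dividing cells.

XBP1 can influence adipogenesis, so the knockdown cells could conceivably end up less mature. By day 8, however, they are committed and the adipocyte programme is largely established. Your tunicamycin and vehicle wells also share the same siRNA and five-day history, so a modest shift in baseline CKB divides out. Maturity would have to change enough to alter the stress response itself, which is unlikely with such late depletion. Calculate the ratio within each differentiation and compare it with the matching control-duplex ratio.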